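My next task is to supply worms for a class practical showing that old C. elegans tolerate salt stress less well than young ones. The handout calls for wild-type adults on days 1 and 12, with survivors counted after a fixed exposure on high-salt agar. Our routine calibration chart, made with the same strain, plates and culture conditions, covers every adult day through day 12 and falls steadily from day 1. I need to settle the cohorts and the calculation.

Is day 1 a fair reference for this? It fails when resistance is still climbing in early adulthood, as can happen on acute juglone, where a peak near day 3 would sit unseen between my two ages. Labs get mixed early trends, so the thing to check is the age profile of the actual assay. Our chart already supplies that. It includes all the intervening days under these conditions, and day 1 is the top. I'll keep the handout's two ages.

I'll start the cohorts eleven days apart and maintain them exactly as we do for calibration. I want three independent populations per age, with twenty worms from each, all going onto one batch of salt plates during the same session. Coded labels will help keep expectations out of the scoring.

Students will calculate the surviving fraction on each plate, subtract old from young within each replicate, and report the mean difference with its spread. They can read that as the loss of salt tolerance between days 1 and 12 under our conditions.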